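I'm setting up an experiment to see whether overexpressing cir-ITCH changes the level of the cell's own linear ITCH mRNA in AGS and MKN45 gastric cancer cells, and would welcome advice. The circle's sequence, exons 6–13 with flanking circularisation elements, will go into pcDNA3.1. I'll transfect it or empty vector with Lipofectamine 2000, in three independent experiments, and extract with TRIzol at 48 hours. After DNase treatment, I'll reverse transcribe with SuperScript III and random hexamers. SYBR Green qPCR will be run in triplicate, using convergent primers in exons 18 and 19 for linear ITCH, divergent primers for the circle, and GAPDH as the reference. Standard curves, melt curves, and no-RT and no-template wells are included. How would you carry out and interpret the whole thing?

The most obvious difference between your two groups is that one contains abundant vector-derived ITCH RNA, including unspliced linear precursor and possibly concatemers. That would inflate any assay within exons 6–13. Your linear primers sit in exons 18 and 19, however, which are absent from the construct, so neither those RNAs nor residual plasmid can supply the amplicon. Only mispriming could contribute, and the melt curves and a plasmid-only well would expose it.

The next question is whether normalisation cancels properly. Both groups receive the same lipid and backbone, so most transfection stress is shared. The insert could still shift GAPDH, but a false twofold change would require a full cycle of movement, which is unlikely and would show in raw Cq values at equal RNA input. Reverse transcriptase can also copy a circle repeatedly, which distorts absolute circle-to-linear ratios but leaves your linear comparison intact.

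I would run it as designed. Transfect equal DNA amounts at matched confluence, note transfection efficiency because untransfected cells dilute any effect, and reverse transcribe equal amounts of DNase-treated RNA without RNase R. Check for efficiencies of about 90–110%, single melt peaks and clean negative wells. Confirm circle overexpression with the divergent primers, sequencing the junction once and showing RNase R resistance on a separate aliquot. Average the technical triplicates, calculate linear ITCH relative to GAPDH and the paired empty vector, and analyse the three ΔΔCq values separately for each line.

A consistent rise or fall then represents a real change in endogenous ITCH mRNA caused by the construct. A rise would fit the proposed microRNA-sponging role without proving it, and a circularisation-defective construct would test whether the circle itself is responsible. No change, despite good transfection and overexpression, means no detectable effect on the mRNA at 48 hours.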